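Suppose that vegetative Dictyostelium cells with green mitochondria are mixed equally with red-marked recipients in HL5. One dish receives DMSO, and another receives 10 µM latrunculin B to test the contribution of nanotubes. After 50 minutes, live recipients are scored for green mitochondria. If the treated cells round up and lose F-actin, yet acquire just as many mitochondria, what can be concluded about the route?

The tempting inference uses damage to a building material as evidence that the thing built from it has vanished. Wherever another material can provide support, a drug may hit its target and leave the structure working. Persistence of the function then excludes nothing.

In this case, rounding and F-actin loss show only that latrunculin has acted. Dictyostelium responds to this dose with roughly 25 times as many nanotubes, which can contain mitochondria and may be supported by microtubules. To conclude that transfer needs no tubes would be to dismiss them using the dish that has most.

The route therefore remains open, and the experiment needs a different control. Tubes also form in 5 µM latrunculin A, whereas 50 µM cytochalasin D leaves none detectable, even alongside latrunculin B. Repeat with vehicle, cytochalasin D, latrunculin B and both drugs, matching DMSO and keeping the drugs present. Confirm in live z-stacks that tubes abound with latrunculin alone and are essentially absent from both cytochalasin arms. Then subtract transfer in cytochalasin D from transfer in vehicle. Because engulfment and motility may also suffer, call any difference cytochalasin-sensitive transfer, and watch mitochondria cross tubes before assigning the route.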